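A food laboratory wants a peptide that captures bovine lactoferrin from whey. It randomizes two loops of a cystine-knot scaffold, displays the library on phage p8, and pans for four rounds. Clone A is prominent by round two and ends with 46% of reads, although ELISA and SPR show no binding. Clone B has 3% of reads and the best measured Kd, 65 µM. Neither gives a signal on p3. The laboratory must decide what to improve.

The telling detail is that A rose early in a selection whose best confirmed binder is itself barely measurable.

**1. Which clones should become parents?**

Both should, with A labeled unconfirmed. Multivalent display can enrich binding too weak for either assay, so demanding a positive result could discard the more improvable parent. Evidence for this rescue is limited, and A could still be a fast grower.

**2. How can A be examined without a Kd?**

Titrate its phage to find a usable signal and add peptide B. Inhibition suggests overlapping sites, while no inhibition leaves another site possible. Next, substitute each non-cysteine position individually with NNK, pool the variants, and pan twice with and without lactoferrin, sequencing before and after. Target-dependent residue preferences support binding. Drop A if omitting lactoferrin changes neither recovery nor preferences.

**3. How should A be matured?**

Hold its original binding loops fixed and fully randomize each untouched loop in a separate library to seek extra contacts. Use p8, since monovalent display could lose such weak binders. Transfer about ten improved clones to p3, continue maturing those above twice ELISA background, and confirm folded descendants by SPR.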